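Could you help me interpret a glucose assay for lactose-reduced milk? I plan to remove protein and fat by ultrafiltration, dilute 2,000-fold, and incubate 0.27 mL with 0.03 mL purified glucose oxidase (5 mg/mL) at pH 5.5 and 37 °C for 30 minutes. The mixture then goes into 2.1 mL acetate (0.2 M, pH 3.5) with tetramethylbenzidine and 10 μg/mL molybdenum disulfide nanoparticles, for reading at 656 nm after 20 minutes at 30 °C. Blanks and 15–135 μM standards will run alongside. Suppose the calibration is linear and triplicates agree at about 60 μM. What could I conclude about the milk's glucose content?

Let's start with what the instrument sees, which is blue, oxidised tetramethylbenzidine. Glucose oxidase makes hydrogen peroxide from glucose, and the molybdenum disulfide uses that peroxide to oxidise the dye. With no glucose present, we would expect only nanoparticle absorbance and slow background oxidation, both of which appear in our blanks.

Could another sugar supply the peroxide? Lactase treatment releases about as much galactose as glucose and leaves some lactose behind. However, purified glucose oxidase acts very slowly on both. To inflate our answer by even a tenth, roughly a tenth of the galactose would have to react. With this generous enzyme dose a little may do so, but a few percent or less is more plausible, which would not change our interpretation.

Could something else in the filtrate create or hide colour? Ascorbate and urate pass through the membrane and can reduce the blue product, but together they amount to a few hundred micromolar at most in ordinary milk. After 2,000-fold dilution, we have roughly 0.1 μM against a 60 μM signal. Likewise, peroxide already in the milk would need to be about 12 mM to explain a tenth of the reading, which is implausible. If we omitted the enzyme, we would expect the sample to read at blank level.

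Now we can work backwards. Provided the standards also enter as 0.27 mL portions at their stated concentrations, the later dilutions cancel. We multiply 60 μM by 2,000 and get 120 mM.

We can conclude that the milk contains about 120 mM free glucose, or roughly 22 g/L (2.2 g per 100 mL). Ordinary milk starts with roughly 140 mM lactose, so this fits hydrolysis of most of it, although a figure for residual lactose would need its own measurement.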